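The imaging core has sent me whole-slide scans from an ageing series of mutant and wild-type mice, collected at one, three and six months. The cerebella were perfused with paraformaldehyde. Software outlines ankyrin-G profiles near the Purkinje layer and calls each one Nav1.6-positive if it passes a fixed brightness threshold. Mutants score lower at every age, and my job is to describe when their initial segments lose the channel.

The scanner can only count what the stain reveals. Every age shares one fixative and one antibody, so the same error could run through the series. Paraformaldehyde or a weak antibody can conceal Nav1.6 unevenly across genotypes, and a uniform threshold won't correct that. Better staining might show almost every segment positive in both, so even "lower expression" has to wait.

I'll request fresh animals fixed with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and choose a stronger antibody by trying candidates on wild types. I'll also rebuild the outlines around Kv1.2, which labels the pinceau enclosing each Purkinje initial segment. Ankyrin-G offers the software too many granule layer profiles.

After checking that pinceaux persist at each age in both genotypes, I'll take the percentage of pinceau-identified segments containing Nav1.6 per mouse. Wild types should approach 100% before I plot a time course. How much glyoxal itself helps is unsettled, but I can find out by comparing fixatives with the antibody and landmark unchanged.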